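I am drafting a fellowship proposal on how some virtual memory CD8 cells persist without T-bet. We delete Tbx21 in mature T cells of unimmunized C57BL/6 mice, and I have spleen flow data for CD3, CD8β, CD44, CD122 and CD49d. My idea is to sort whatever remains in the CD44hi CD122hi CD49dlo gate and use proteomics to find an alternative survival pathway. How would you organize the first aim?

Begin by establishing what the survivors are. Your gate also admits Ly49+ CD8 regulatory cells, which apparently do not need T-bet, so your alternative pathway could simply be their normal biology. Stain fresh knockout and control spleens with anti-Ly49 clone 14B11, divide the gate into positive and negative cells, and count each per spleen. Pursue the proteomics only if a convincing Ly49− population persists, and sort it separately from both genotypes. Evidence across labs is inconsistent, so verify this in your own line before building the proposal around it.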